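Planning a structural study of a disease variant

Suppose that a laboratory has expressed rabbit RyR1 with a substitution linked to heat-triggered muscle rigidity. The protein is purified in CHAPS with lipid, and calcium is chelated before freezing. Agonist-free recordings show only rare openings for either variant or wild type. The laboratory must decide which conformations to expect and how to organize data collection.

Begin by comparing variant and wild type in bilayers under mild stimulation, such as 2 mM ATP at 40 nM free calcium. If the variant is much more active, prepare for mostly open particles. Resting recordings mislead because the CHAPS preparation can itself be a stimulus, too weak to open wild type but sufficient for a sensitized channel.

Next, freeze wild type with the same detergent, buffer and grid support, and process it identically. Class fractions are interpretable only against this control, and a closed control does not prove the conditions neutral.

Classify a pilot by gate radius and inner helix position. Divide the particles required by the product of usable particles per micrograph and the rarest desired state's fraction to obtain the micrograph count, then allow extra for the variant. Calcium-free calmodulin may help recover a missing state.

Finally, compare structures in matching states. Open fractions should follow the order of stimulated activity, but they do not measure physiological open probability. This guidance rests on limited evidence, so confirm the bias for each variant and detergent with your own controls.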